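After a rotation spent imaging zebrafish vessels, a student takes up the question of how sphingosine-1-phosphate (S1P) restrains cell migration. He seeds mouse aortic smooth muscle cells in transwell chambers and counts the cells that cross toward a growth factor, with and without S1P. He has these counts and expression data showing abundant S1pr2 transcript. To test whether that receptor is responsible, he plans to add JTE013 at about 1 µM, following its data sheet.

Question 1. When is a data sheet a poor guide to choosing an S1P receptor antagonist?

It can mislead when mammalian selectivity is assumed to hold in zebrafish embryos bathed in the drug. JTE013, for example, is not expected to rescue zebrafish S1pr2 overexpression even at 50 µM. For embryo work, one chooses an antagonist by testing which zebrafish receptors' overexpression phenotypes it rescues.

Question 2. Does that concern change this student's choice?

No, it does not. His cells come from a mouse and sit directly in the medium containing the drug. This is the kind of system in which JTE013 is established as an S1PR2 antagonist, so he can keep both the compound and the concentration.

Question 3. How should he run and interpret the experiment?

He should compare vehicle and JTE013, each with and without S1P, keeping the solvent and growth factor constant. If the drug relieves the inhibition by S1P while having little effect alone, the result supports a role for S1PR2. Knockdown would strengthen that conclusion, as it would for any inhibitor.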